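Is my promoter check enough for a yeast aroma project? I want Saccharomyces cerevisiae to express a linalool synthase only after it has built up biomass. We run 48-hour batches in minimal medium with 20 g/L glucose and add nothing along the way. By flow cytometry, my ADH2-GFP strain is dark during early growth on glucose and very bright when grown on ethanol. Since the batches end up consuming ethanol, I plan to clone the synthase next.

Your bright cells were grown on ethanol, whereas your production cells will reach it by exhausting glucose. After that diauxic shift in minimal medium, ADH2 can give roughly thirtyfold less expression, possibly because protein synthesis is limited by the time it switches on.

Try SSA1 first. It rises across the shift and peaks near 48 hours, while HXT7 peaks near 24. Support for SSA1 is limited to a little reporter data, so check it in your batch.

Integrate SSA1, HXT7, ADH2 and a TEF1 benchmark ahead of GFP, using the same locus and terminator. Grow these strains beside a GFP-free one in buffered production medium. Sample early, every four hours around the shift, and through harvest, measuring glucose and ethanol. From mean fluorescence and forward and side scatter, calculate N = FL / sqrt(FSC × SSC), then report 100 × (N / Nref − 1), with Nref from the GFP-free strain.

Put the synthase behind the two promoters that best combine low early and high late expression, and compare growth and linalool titre.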